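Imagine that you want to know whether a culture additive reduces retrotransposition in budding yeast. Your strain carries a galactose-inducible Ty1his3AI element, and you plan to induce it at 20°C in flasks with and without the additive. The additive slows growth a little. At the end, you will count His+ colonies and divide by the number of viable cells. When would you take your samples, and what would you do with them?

Most of us would let the flasks saturate, perhaps give the cells a night at 30°C to recover, and then plate. The flaw is the untested assumption that the His+ fraction keeps a permanent tally.

Consider what happens with a single, uninduced chromosomal reporter in the BY laboratory background. There, the apparent rate in early stationary phase can be about a sixth of the mid-exponential rate. Regrow density-fractionated stationary cells overnight at 30°C, and their His+ fraction can fall substantially. We don't know why, and we cannot assume that an induced element does the same. But if it does, your additive could seem to alter mobility just by altering growth history.

You can find out by plating treated and untreated replicates during exponential growth, at saturation and after regrowth. For a new assay, though, the precaution costs little, even if it doesn't promise a true insertion rate. So start the flasks at equal densities, give the treated cells time to complete similar doublings, harvest in mid-exponential phase, and plate on the spot.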